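To count the hours a bat spends torpid, you need a temperature that means "warm". Ecologists often take the skin reading just before evening departure. But in cool places the skin can still be cold then, which lowers the cutoff and makes torpid hours look normal.

To measure DNA repair in yeast, you compare colonies from a cut plasmid with colonies from an uncut control. If that control carries telomere repeats, it can fail in Pif1-deficient mutants, probably because it is poorly maintained. Low control counts inflate apparent repair. Both yardsticks vary in ways their users never intended.

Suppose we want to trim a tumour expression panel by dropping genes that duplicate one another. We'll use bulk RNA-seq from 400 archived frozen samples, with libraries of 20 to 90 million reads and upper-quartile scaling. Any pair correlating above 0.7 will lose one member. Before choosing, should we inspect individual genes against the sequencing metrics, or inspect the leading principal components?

Once more, every decision rests on a yardstick, and its quirks will pass into the results. The scaling factor is our departure temperature or uncut plasmid. Two unrelated genes that both lag behind it will sink together in deep libraries. We would call them redundant and discard useful information. Here, though, replacing the yardstick won't suffice, because genes follow it differently.

So inspect individual genes. Many aren't proportional to library size, and the leading components can look clean regardless. Correlate each normalized gene with log library size, expecting about 95% of Spearman coefficients within ±0.1 if there's no dependence. For each supposedly redundant pair, also calculate the partial correlation controlling for log library size. If dependence appears, correct gene-wise, by RUV-III or regression, before dropping anything.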